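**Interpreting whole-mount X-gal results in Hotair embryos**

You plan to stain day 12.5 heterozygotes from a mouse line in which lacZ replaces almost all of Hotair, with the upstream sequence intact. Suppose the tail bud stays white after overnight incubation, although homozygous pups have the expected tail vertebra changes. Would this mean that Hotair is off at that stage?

**Meaning:** No. Suspect the reporter. The 2.3 kb Hotair replacement from exon 1 alters tail vertebrae yet fails to report expression, so neither the phenotype nor intact upstream sequence vouches for staining.

**Check:** Look up your allele's breakpoints and staining record. Repeat with wild-type littermates and a proven lacZ line, assaying Hotair RNA in stage-matched embryos. White tail buds despite RNA and working controls implicate the allele.

**Fix:** Switch to the complete exon 2 design, which replaces 0.43 kb, keeps exon 1 and intron 1, and stains embryos faithfully.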